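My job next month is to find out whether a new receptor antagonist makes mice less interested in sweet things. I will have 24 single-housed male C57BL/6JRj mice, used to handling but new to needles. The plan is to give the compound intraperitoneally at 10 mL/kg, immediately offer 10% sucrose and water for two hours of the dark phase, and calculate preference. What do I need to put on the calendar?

I need about two extra weeks, mostly for vehicle injections. Handling won't prepare these mice for the test, because an unfamiliar injection, even of saline, takes water intake from nearly zero to around half a milliliter, probably through stress. Sucrose intake hardly moves. Since preference is 100 × sucrose / (sucrose + water), I could get an apparent loss of interest from the injection alone.

I'll first collect three or four stable sessions without injections, reading each bottle separately and subtracting drip from an empty cage. Then I'll inject vehicle just before the session every day, right up to dosing. Daily spacing works, though it hasn't been shown to beat other schedules.

The number I have to watch is water on injected days, because steady sucrose won't tell me they are ready. Three sessions running within the uninjected range will be my rough guide, and those final sessions will be my baseline.

I'll book the antagonist for after water has settled, keep twelve mice on vehicle that day, and examine both volumes before I interpret preference.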